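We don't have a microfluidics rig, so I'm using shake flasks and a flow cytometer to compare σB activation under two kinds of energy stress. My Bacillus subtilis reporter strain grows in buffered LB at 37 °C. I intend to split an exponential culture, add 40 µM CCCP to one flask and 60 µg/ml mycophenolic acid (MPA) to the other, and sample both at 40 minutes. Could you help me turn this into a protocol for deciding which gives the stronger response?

Give each compound its own sampling time. At 40 minutes you could catch CCCP near its best while MPA has hardly started, and mistake a difference in speed for a difference in strength. In a mother machine, your CCCP dose is half-maximal in about 20 minutes and then fades after peaking. Your MPA dose takes about 190 minutes and stays high, probably because guanine nucleotide depletion acts less directly than blocking ATP production. MPA is slow in bulk culture too, but the exact times may not transfer, so begin with a pilot.

1. Prepare exponential cultures for both drugs, with matched DMSO and ΔrsbP controls. Measure baseline fluorescence before dosing. With no tubing delay, time zero is the moment of addition.
2. Sample CCCP every 5–10 minutes for the first hour and less often through the second, to locate its brief peak.
3. Sample MPA every 30 minutes for at least ten hours. Keep all cultures dilute using warm medium with the same additions, because entering stationary phase activates σB by itself.
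4. For each time, calculate (mean fluorescence − baseline)/(maximum − baseline). Choose an MPA window in which this stays above about 0.9 and the curve is flat. If it is still rising at the end, continue longer. Pencil in 6–8 hours, treating that as an extrapolation until you have the curve.
5. In the main experiment, sample CCCP at its peak and average four to six MPA samples from the plateau. Subtract baseline from each, keeping cytometer settings and gates fixed.
6. Track optical density and viability, since hours of nucleotide depletion affect growth, and dying cells can distort fluorescence.

Report the CCCP peak and the MPA plateau with their respective times. Repeat the pilot if you alter either dose.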